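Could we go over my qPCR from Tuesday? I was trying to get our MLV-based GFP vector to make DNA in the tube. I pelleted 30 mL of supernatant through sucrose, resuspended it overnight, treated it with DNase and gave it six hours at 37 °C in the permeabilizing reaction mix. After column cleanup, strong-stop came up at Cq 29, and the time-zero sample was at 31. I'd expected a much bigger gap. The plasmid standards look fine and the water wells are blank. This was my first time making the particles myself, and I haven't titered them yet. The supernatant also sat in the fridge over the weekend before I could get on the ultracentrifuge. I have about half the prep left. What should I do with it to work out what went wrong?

My best bet is that you had few active particles, with leftover plasmid raising the baseline. Two cycles is about a fourfold increase, so you probably got some synthesis. I'd titer the prep before using much more.

These are the likely causes, in order:

1. The yield or recovery was low. Put 1, 0.1 and 0.01 µL equivalents on dividing NIH 3T3 cells with 8 µg/mL polybrene and read GFP at 48 to 72 hours. A hundredfold concentrate should usually exceed 10⁷ transducing units/mL. Below 10⁶, suspect poor transfection or a lost pellet. The weekend may have cost some activity, but is unlikely to explain everything.

2. Background is hiding the synthesis. Run a plasmid backbone qPCR on your existing eluates today, which costs no prep. If backbone copies approach the time-zero strong-stop copies, repeat the DNase for an hour at 37 °C with magnesium and calcium, before permeabilizing. Some signal will remain because virions carry a little strong-stop DNA.

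3. The reaction conditions were off. Permeabilized MLV can make little DNA unless it has both IP6 and millimolar ribonucleotides alongside the dNTPs, so add 40 µM IP6 and 6.7 mM neutralized ATP if your mix lacks them. Too little permeabilizer keeps dNTPs out, while too much damages cores. Try half, the same and double your concentration, with fresh dNTPs and a no-dNTP control. Include a colleague's working particles if you can.

4. The cleanup lost DNA or carried over inhibitors. Spike an unrelated plasmid into the stopped reactions to measure recovery, and check that diluting an eluate fourfold adds two cycles.

Use about a third of what remains for these tests and freeze the rest in small aliquots at −80 °C. A good titer points to the assay, while a poor titer, especially if borrowed particles work in your mix, means making a new prep.

In that case, check that most producer cells are green, harvest at 48 hours, filter through 0.45 µm PES and spin the same day. Mark where the pellet should land, since it is often invisible, and save some unspun supernatant to measure recovery.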